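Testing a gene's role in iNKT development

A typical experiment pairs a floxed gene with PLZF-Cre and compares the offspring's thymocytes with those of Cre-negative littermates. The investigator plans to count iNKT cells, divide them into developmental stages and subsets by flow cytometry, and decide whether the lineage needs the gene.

A protein can remain well after its Cre driver switches on. PLZF-Cre deletes Il2rb late and incompletely, leaving some CD122, and thymic iNKT populations stay normal although germline loss severely depletes them. Whether other genes behave alike is unsettled, so start with a small pilot. Stain for your protein at stages 0 to 3, and divide the mutant intensity by the stage-matched control intensity after subtracting background from both. Treat the cross as a knockout for steps after nearly all cells lose the protein. Wherever protein persists, try an earlier driver before calling the gene dispensable.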